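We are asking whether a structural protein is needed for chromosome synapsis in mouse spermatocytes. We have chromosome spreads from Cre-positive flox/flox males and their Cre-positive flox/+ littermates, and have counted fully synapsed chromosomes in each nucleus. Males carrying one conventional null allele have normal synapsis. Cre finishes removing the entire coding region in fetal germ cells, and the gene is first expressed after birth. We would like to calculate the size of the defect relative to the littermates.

Each count reflects the protein supplied during assembly and any destroyed afterward. Destroying one allele's product inside a finished structure can weaken it despite a wild-type copy, which spoils a heterozygous baseline. Here, deletion precedes expression, so flox/+ cells build entirely from protein that stays intact, just as null/+ cells do. The ordinary calculation therefore holds:

Defect = mean littermate count − mean flox/flox count.

Average within each mouse first. Findings on acute destruction differ among labs, so test the heterozygotes afresh if you ever switch to a degron.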